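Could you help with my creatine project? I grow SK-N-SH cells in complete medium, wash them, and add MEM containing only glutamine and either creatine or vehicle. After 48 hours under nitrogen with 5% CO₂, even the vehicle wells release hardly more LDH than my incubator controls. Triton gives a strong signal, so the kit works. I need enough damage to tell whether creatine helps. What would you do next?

Most people would hunt for a leak or extend the exposure. Do verify the oxygen level, but my first suspect is your medium change, which took away the serum. Starved neuroblastoma cells seem to spend so little ATP making protein that glycolysis can sustain them.

1. Gas fresh complete medium containing 10% fetal calf serum with 95% N₂/5% CO₂ for around 15 hours. Put it on unstarved cells just as hypoxia begins.
2. Run the same recipe without serum beside it, sampling on days one, two and three, with normoxic partners for both. You need this comparison because the effect is known in only one line and reports conflict. Some non-neuronal cancer lines tolerate hypoxia worse with less serum.
3. Subtract matching cell-free blanks from both samples and Triton maxima, then express each sample as a percentage of its own condition's maximum.
4. Retest creatine where injury is clear but incomplete, including 5 µg/mL cycloheximide, which ought to protect.

If creatine helps, check whether it slows translation before crediting its energy buffering.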